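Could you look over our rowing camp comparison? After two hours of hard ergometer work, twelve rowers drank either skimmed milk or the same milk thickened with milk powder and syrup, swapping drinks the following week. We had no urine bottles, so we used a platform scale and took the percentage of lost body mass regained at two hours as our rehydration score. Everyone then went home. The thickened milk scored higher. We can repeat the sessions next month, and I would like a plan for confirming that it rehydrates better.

A scale reading rises with everything swallowed, whether or not it is absorbed. After hard exercise, some carbohydrate from a rich milk drink can stay in the bowel and hold water there, even in rowers who normally tolerate lactose. At two hours that water looks like recovery, yet it may leave as stool at home.

For the repeat, measure that loss for each drink.

1. Match water intake, taking water as drink mass minus solids.
2. Keep everyone for at least four hours. Collect urine, and weigh each rower before and after every bowel movement, with the bladder emptied first. Ask about later diarrhoea.
3. After a day of meals low in fermentable carbohydrate, record symptoms and breath hydrogen at baseline and half-hourly. A rise above 10–20 ppm suggests malabsorption.
4. Calculate retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses, trying fractions from 0.75 to 0.90.
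5. Plot each rower's difference between drinks.

The thickened milk's lead may survive, vanish or reverse. If the winner depends on the fraction, call the comparison unresolved.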